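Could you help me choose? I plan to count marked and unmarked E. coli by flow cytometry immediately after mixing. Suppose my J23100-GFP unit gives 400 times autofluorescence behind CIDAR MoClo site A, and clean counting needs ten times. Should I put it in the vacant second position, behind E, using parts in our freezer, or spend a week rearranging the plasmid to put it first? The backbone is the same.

Use of either position raises one question, which is whether a short promoter cares what precedes it. Often it does, probably because polymerase reaches past the promoter's boundary. Here, changing the four-base scar from A to E should cost about 12.5-fold in expression.

To spoil a count, however, that loss must push marked cells towards the unmarked ones. Your expected brightness is 1 + (400 − 1)/12.5, or about 33 times autofluorescence, well above your requirement. A dimmer cell still counts as one cell.

Take the vacant position. With this margin you need neither the original junction nor a screened spacer.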